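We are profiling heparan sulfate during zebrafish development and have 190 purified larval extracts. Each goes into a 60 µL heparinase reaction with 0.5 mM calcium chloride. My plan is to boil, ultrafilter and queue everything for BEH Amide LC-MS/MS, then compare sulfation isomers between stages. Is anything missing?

Yes. Between digestion and heating, add 6.7 µL of 25 mM EDTA to each reaction, standards and blanks included. This gives 2.5 mM, comfortably above your calcium. Boiling does inactivate heparinase, but the EDTA is there to preserve the column, which may otherwise soon stop resolving your isomers. Ultrafilters let free calcium through. Make yours regenerated cellulose, as polyethersulfone and polypropylene plates can release polymers. Calcium is only the suspected culprit, on one laboratory's evidence, so reinject a pooled extract regularly to check resolution.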